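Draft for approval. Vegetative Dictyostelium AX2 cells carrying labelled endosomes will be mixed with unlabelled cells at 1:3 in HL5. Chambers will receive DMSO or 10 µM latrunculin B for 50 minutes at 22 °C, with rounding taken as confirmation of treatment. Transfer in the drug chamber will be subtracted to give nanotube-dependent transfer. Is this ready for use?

Comments. The draft confirms that a drug has acted, then assumes that a structure has vanished. A structure with an alternative support can outlast its usual one, leaving signal in the blank.

Here the blank would have about 25 times as many tubes as the sample, because latrunculin B promotes them in Dictyostelium, possibly with microtubule support. The subtraction could underestimate transfer or go negative. Revise as follows.

1. Make 50 µM cytochalasin D the tube-free control.
2. Run it beside vehicle, 10 µM latrunculin B and both drugs together, matching DMSO and keeping the drugs present.
3. Count tubes in live z-stacks of about 1,000 cells per arm. Require many with latrunculin alone and essentially none in either cytochalasin arm.
4. Subtract the cytochalasin-only value from vehicle, and call the difference cytochalasin-sensitive transfer.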